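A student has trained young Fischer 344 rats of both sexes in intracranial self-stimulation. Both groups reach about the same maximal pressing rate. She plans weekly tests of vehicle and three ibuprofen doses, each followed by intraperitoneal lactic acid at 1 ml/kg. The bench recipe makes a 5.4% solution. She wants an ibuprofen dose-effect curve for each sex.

1. The usual approach gives everyone the bench recipe, which can overwhelm the females. Why?

Equal baselines do not imply equal sensitivity. Females of this strain may need only 1.8% for the depression males show at 5.4%. One full-strength injection can nearly erase their responding, and two weeks may not restore it, compromising welfare and subsequent tests.

2. How should she choose the concentrations?

She should try ascending strengths in a few rats per sex, avoiding 5.4% in females, and select those that reduce maximal rate partially and about equally. Watching only the half-maximal frequency could miss the effect in females. Giving everyone 1.8% would set ibuprofen an easier task in males. Her pilot also checks whether the ratio holds locally, as reports from different laboratories conflict and evidence on recovery is limited.

3. What must she confirm before each weekly test?

Each rat must be back at the baseline it had before ever receiving acid. A rat that starts out depressed can show little change within a session and wrongly appear protected.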